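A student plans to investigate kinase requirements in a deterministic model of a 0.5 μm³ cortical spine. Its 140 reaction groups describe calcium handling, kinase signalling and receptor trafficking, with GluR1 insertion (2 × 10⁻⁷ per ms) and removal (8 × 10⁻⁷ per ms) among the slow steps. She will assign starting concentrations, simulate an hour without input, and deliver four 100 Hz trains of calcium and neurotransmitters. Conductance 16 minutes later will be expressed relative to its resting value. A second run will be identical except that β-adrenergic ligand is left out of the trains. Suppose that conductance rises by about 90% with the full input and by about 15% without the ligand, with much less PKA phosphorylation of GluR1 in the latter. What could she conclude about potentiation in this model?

The two runs differ only in the β-adrenergic ligand, and the model is deterministic, so the difference between them is caused by that input. Repeating the runs would return the same numbers.

Expressing conductance relative to rest does assume that the model has settled before stimulation. Assigned starting concentrations are rarely at steady state, and slow trafficking could leave a drift that resembles potentiation. The rates given let us estimate its size. Treating insertion and removal as a simple reversible exchange, the relaxation rate is their sum, 10⁻⁶ per ms, giving a time constant of 1,000 seconds, or about 17 minutes. An hour is 3.6 time constants, which leaves roughly 3% of the initial imbalance. Over the next 16 minutes, the further drift would be roughly 2% of that imbalance. For reasonable starting values, this is small beside the responses, and both runs inherit it from the same prestimulus state. It cannot explain a gap of 75 percentage points.

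Omitting the ligand reduces the rise from 90% to 15%, removing about five-sixths of the potentiation even though calcium and the other transmitters are still delivered. The accompanying fall in GluR1 phosphorylation fits the expected route: β-adrenergic receptors activate Gs and adenylyl cyclase, cAMP activates PKA, and PKA phosphorylation of GluR1 at S845 favours its accumulation in the membrane. Disabling that phosphorylation with the ligand present would measure how much of the effect passes through this particular step.

She can conclude that, in this model and with this protocol, strong potentiation at 16 minutes requires β-adrenergic input, most likely acting through PKA phosphorylation of GluR1. The remaining inputs support only a small increase on their own.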